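How often does "not there" mean "lost on the way"? I've been reading about mapping antibodies on influenza vaccine antigen by electron microscopy. Antibodies recalled from an older strain may grip the new antigen poorly, and their sites can be missed, possibly because the single-armed fragments detach during purification.

Then there are rice leaves, soaked for days to make them transparent. After a short fixation, some fluorescent proteins fade, possibly because the fixative never got in properly. Scraping and longer fixation rescue one protein but not another. In both fields, the preparation decides what remains to be counted.

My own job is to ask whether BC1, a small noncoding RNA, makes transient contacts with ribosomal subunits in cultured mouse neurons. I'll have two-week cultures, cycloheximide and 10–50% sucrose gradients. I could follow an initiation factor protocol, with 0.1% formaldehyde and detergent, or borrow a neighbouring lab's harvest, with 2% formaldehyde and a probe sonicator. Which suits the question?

I too need something easily dislodged to stay put through lengthy processing, and the least stable things go first. BC1 would be the antibody fragment, and the gradient its purification. The mild protocol resembles the briefly fixed leaf: nominally fixed, but perhaps not enough for my target. I could report no association where one exists.

The leaf offers only a pattern, since I have no waxy surface to breach, and it can't give me a dose. That comes from an Alu-derived RNA, which needs about 2%, well beyond ordinary polysome practice. Whether BC1 does is untested here.

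I'll go with the second option, fixing for 10 minutes at room temperature and quenching with 100 mM glycine. Five 10-second sonications on ice should open the cells, and fixed polysomes are known to come through that. First I'll compare 0, 0.5, 1, 2 and 3%. If my suspicion holds, BC1's share at 40S and heavier should grow with dose. I'll put up with fatter peaks and settle where the gain ends, or one step below where lysis fails.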